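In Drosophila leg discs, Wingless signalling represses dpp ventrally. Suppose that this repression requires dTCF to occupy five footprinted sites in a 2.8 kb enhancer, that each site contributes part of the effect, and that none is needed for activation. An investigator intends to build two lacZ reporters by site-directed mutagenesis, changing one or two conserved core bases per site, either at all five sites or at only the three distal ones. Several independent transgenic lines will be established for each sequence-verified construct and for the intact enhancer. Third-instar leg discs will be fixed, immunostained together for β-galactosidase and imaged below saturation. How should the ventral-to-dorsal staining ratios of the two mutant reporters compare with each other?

The comparison rests on how much repression each construct retains, so I would first ask whether one or two substitutions really disable a site. Residual dTCF binding is possible, but its HMG domain depends heavily on the conserved core, and well-chosen changes there usually reduce affinity sharply. To erase the difference between your constructs, the mutations in the two proximal sites would have to leave those sites almost fully functional. That is unlikely for core changes. Partial binding would more plausibly narrow the gap while preserving the order, since the three distal mutations are common to both reporters.

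I would also consider whether losing three sites could already abolish repression, as might happen with strongly cooperative binding. But you have specified that each site contributes part of the effect, so the two remaining proximal sites should still provide some repression. Their share need not be two fifths, which means that we can predict the direction of the difference more confidently than its size.

Insertion position could also change reporter output. Taking a ventral-to-dorsal ratio within each disc removes most of the variation in overall strength, and independent lines will expose an occasional insertion with its own regional bias. Because the sites aren't needed for activation, the dorsal stripe is a suitable reference, and staining together and imaging below saturation preserve the comparison.

You should find a higher ventral-to-dorsal ratio for the five-site mutant than for the three-site mutant, with both above the intact enhancer. The five-site reporter should give a stripe running along the anterior–posterior boundary through both halves of the disc, with ventral staining that may approach the dorsal level. The three-site reporter should show intermediate ventral staining, while dorsal expression remains broadly similar in all three.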